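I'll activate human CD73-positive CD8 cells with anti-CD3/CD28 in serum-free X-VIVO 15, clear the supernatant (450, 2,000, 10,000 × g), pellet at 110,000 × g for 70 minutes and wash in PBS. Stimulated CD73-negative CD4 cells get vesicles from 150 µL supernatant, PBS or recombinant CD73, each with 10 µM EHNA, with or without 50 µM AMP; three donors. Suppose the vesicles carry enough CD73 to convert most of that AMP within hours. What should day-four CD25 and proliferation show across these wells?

Your responders lack CD73 and the medium has no serum to supply it, so added AMP should yield little adenosine until you provide the enzyme. With vesicles or recombinant CD73, you should get tens of micromolar adenosine early in activation. EHNA slows its deamination, leaving ample adenosine to engage A2A receptors, raise cAMP and restrain activation.

Medium proteins, aggregates or other suppressive material could pellet with the vesicles. To mimic your effect, though, they would have to survive the wash in active amounts from just 150 µL of serum-free supernatant and suppress only when AMP is present. That is unlikely, and your vesicle wells without AMP would expose any independent suppression. Responders could also acquire a little CD73 or use other phosphatases, but that should be slow beside conversion within hours, and PBS plus AMP measures it.

On day four, expect clearly lower CD25 and fewer divisions with vesicles plus AMP, broadly resembling recombinant CD73 plus AMP if both convert most of the substrate. PBS without AMP should show strong activation, and PBS with AMP should be close to it. Vesicles or recombinant CD73 without AMP should also stay near that level, perhaps with a slight dip from nucleotides released by the cells. EHNA is common to all wells, so it won't explain the pattern. This would show AMP-dependent suppression by the vesicle preparation, and reversal with a CD73 inhibitor would confirm the enzyme responsible.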